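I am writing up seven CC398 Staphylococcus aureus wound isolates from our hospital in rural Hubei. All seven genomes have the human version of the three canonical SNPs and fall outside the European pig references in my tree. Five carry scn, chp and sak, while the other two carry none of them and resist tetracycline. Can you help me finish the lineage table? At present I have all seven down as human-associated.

Hold those labels, especially for the last two. Chinese pigs carry a distinct animal-adapted lineage, including MRSA, that types as human, and European references cannot reveal it. Rebuild your core-genome tree, masking recombination and adding Chinese animal, worker and patient genomes, susceptible isolates included. If the two fall within a supported regional animal clade, their missing immune evasion genes back a regional livestock assignment, as would tet(L) in place of tet(M). That establishes ancestry without proving animal contact. Keep "human-associated" for isolates clustering with human genomes, and leave ambiguous placements unresolved.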